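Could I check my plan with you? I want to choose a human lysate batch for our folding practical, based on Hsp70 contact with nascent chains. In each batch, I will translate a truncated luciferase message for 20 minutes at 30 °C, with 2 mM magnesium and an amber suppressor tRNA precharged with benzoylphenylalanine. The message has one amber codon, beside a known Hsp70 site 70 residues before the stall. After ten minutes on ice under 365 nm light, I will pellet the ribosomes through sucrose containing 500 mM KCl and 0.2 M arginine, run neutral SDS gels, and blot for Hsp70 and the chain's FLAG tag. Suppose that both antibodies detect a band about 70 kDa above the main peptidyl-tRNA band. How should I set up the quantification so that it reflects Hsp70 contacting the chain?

The natural measure is the fraction of chains that shift, so it is worth asking whether anything besides contact could produce that band.

Hsp70 might simply travel with the ribosomes, but your salt and arginine wash should remove much of it, and noncovalently bound Hsp70 would run at its own size in SDS. A crosslink to a ribosomal protein would not explain the FLAG signal, and the photoreactive group is in your chain. It reacts only within a few ångströms and, at 70 residues from the stall, lies well beyond the roughly 30 to 40 residues covered by the exit tunnel.

Batches may also differ in translation or amber suppression, which would make raw Hsp70 intensity misleading. However, chains that terminate at the amber codon are released and should stay out of the pellet. The peptidyl-tRNA preserved by your neutral gel therefore represents chains that read through, making it a suitable denominator that also corrects for recovery.

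A remaining risk is that a modified chain, such as a ubiquitinated form, comigrates and adds FLAG signal. That species would not need light to form, so an unirradiated sample would reveal it. Finally, cooling may alter binding, and crosslinking captures only some contacts. Since every batch receives the same treatment, you can reasonably compare them, although you cannot infer absolute occupancy at 30 °C.

I would therefore divide the shifted FLAG signal by the sum of the shifted and main peptidyl-tRNA FLAG signals in each lane, using the Hsp70 blot to identify the band. Keep both bands within the linear detection range, and subtract the same ratio from an unirradiated aliquot of each batch. Choose the batch with the highest corrected fraction. I expect a minority of chains to shift, and am fairly confident that clear differences will reflect Hsp70 contact.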